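How much do I take on trust when I call something a vehicle? I have been reading about RNase P, an enzyme that trims RNA. DMSO, added just to carry test compounds, slows it in a fairly natural assay despite being tolerated in a saltier, simplified one. Perhaps it destabilises the RNA. What I take away is that a bulk ingredient needs only a slight chemical preference to change a result.

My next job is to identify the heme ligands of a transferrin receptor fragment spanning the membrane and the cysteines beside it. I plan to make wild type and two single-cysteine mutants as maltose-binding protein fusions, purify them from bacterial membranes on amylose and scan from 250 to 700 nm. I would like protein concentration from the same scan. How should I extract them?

My vehicle will be detergent. C12E8 appeals because it is transparent at 280 nm and has no maltose headgroup to trouble the column. But those virtues, like DMSO's dissolving power, say nothing about its effect on the molecule I care about.

Where the enzyme loses speed, my fragment can lose a ligand. I couldn't have deduced the details: it shows two thiolates in Triton X-100, yet resembles its cysteine mutants in dodecyl maltoside. Support for this is sparse, and C12E8 is an unknown. A poor choice could give me three similar spectra and persuade me that neither cysteine matters.

So I will begin with fresh Triton, 1% to solubilize and 0.1% from then on, and measure protein separately. Before assigning anything, I will take some of the same wild-type membranes through dodecyl maltoside at 2% and then 0.2%. The mutants will go into whichever preserves the bands near 370 and 450 nm, with wild type alongside, and I will report the spectra from both detergents.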